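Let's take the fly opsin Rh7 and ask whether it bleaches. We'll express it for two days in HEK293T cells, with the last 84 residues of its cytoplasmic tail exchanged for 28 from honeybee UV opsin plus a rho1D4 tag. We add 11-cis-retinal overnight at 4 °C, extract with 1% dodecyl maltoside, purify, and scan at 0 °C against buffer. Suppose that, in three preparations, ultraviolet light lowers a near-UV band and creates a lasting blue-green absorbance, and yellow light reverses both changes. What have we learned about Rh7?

A bleaching opsin releases its chromophore after illumination, leaving free retinal that absorbs near 380 nm. A bistable opsin retains the isomerised chromophore in a stable photoproduct, which a second photon can return to the starting state. Lasting blue-green absorbance indicates a retained, protonated retinal Schiff base, and recovery of the near-UV band under yellow light is the expected reverse reaction.

The exchanged tail could in principle make this pigment behave differently from wild-type Rh7. However, absorption and chromophore retention are governed mainly by the retinal pocket within the transmembrane helices and the adjoining extracellular loop, all of which remain Rh7. The cytoplasmic tail chiefly affects expression, trafficking, phosphorylation and arrestin binding. To change the conclusion, the swap would have to create a stable, photoreversible product in an otherwise bleaching protein. That is far beyond the small shift in stability or spectrum that it might plausibly cause, and the honeybee segment brings none of its parent's retinal pocket with it.

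Residual retinal or denatured protein could also contribute near-UV absorbance, since a buffer blank removes neither. Free retinal can isomerise under ultraviolet light, but it barely absorbs yellow light, and nonspecific retinal adducts would not be expected to switch reversibly between two such widely separated bands. Contamination might distort the apparent peak position, but it cannot reasonably explain the coupled changes.

The result shows that Rh7, as measured in this construct with 11-cis-retinal, forms a UV-absorbing, bistable pigment that does not appreciably bleach under these conditions. Ultraviolet light produces a stable blue-green-absorbing state, presumably containing all-trans-retinal, and yellow light restores the original. Wild-type Rh7 very probably shares this property. The experiment does not establish G-protein signalling or the photoproduct's lifetime in a warm membrane, and exact maxima may differ slightly with the fly's native 3-hydroxyretinal.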